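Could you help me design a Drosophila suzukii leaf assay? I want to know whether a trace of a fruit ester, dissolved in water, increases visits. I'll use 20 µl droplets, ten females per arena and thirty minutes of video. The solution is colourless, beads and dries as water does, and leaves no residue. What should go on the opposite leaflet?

I first ask whether a treatment brings along anything besides the property under test, since a carrier's effects can pass for those of its contents. With gel or paste baits, that matters: they remain as raised objects after water has dried, and flies favour even plain agar over water.

But that error needs a carrier that differs from the blank. Yours is water, and the two droplets will look alike and last equally long. Leaving out the ester changes only the ester.

So use the ordinary vehicle control, 20 µl of the same water. Dispense both droplets together, randomise sides, and compare visits with a paired test, counting each arena as one replicate.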